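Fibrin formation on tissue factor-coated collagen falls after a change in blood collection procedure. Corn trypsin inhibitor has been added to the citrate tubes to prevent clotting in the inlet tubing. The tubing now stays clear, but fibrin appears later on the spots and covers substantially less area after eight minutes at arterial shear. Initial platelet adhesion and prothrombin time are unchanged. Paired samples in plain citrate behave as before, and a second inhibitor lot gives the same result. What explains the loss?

Most likely, factor XIIa was supplying part of your original fibrin signal, and corn trypsin inhibitor (CTI) has removed it. In short runs at arterial shear, fibrin formation can remain partly XIIa-dependent even on immobilised tissue factor (TF), so the loss need not mean faulty TF or an off-target effect. Citrate also does not stop factor XII activation, so blood can become primed in the tube and generate thrombin in the tubing once recalcified. Prothrombin time uses too much TF to reveal this, and initial adhesion needs no thrombin.

The XIIa contribution on TF varies between setups, so I would keep the CTI and check these in order:

1. Add a specific XIIa-blocking antibody to plain citrate tubes at collection. Similar fibrin loss supports XIIa dependence. If CTI inhibits more, its concentration may be high enough to inhibit XIa too. About 30 to 50 µg/mL is usual, so check your calculation and titrate down if necessary.
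2. The TF may be too sparse to work alone, or have lost activity. Compare fresh lipidated TF at one, three and ten times your current coating concentration, with and without CTI, including collagen-only spots. If more TF closes the gap, use the lowest loading that gives reproducible fibrin.

If fibrin remains sparse, extend perfusion to 12 to 15 minutes or reduce the shear. Recalcifying just before the chamber also helps keep the inlet clear with less CTI. Establish a new baseline, and avoid pooling these results with the plain citrate data.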